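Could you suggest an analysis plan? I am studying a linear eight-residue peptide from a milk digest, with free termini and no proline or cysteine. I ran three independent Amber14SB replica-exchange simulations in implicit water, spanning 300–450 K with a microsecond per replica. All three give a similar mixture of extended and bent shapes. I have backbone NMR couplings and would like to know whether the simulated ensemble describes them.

Agreement between repeats shows convergence only if the runs can cross the barriers between shapes. In small head-to-tail rings, crossing can require neighboring ψ angles to flip together, so Amber14SB repeats can share a trap even at 455 K. That calls for hotter ladders, another sampler, different torsion parameters and pooled protocols.

Your peptide is linear. No ring closure forces its torsions to move together, so the ordinary analysis is appropriate.

1. Drop the equilibration period and keep the 300 K frames.
2. Make the routine check that early and late blocks give similar distributions.
3. Calculate each amide-to-alpha proton coupling frame by frame, using J = A cos²θ + B cosθ + C, where θ is the dihedral between the protons and the coefficients come from a standard Karplus set.
4. Average over all frames, because NMR sees the whole mixture, and estimate sampling error from the three runs.
5. Compare with your measurements, allowing for uncertainty in the coefficients.

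If a clear mismatch remains, it is reasonable to examine the force field and solvent model.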